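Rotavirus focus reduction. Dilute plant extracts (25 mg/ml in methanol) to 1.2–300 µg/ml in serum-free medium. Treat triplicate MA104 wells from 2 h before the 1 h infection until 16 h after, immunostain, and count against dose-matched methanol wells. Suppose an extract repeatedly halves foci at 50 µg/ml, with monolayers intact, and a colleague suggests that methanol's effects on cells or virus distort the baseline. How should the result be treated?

It helps to work out how much methanol the cells actually meet. Reaching 50 µg/ml from 25 mg/ml is a 500-fold dilution, giving 0.2% methanol, or roughly 50 mM. Only the top dose reaches 1.2%.

An MA104 cell equilibrates with that methanol within moments of the medium change. During the two-hour pretreatment, its membranes see far too little to be disrupted, and a kidney-derived line should convert little of it to formaldehyde. The virus then arrives as a nonenveloped, triple-layered protein particle, which takes alcohol concentrations of tens of percent to inactivate. It should attach and enter normally during its hour. Over the next 16 hours, the cell makes viral protein while the methanol, if anything, slowly evaporates. Confluent MA104 cells routinely tolerate this period without serum, so at fixation they should still be competent hosts, consistent with your intact monolayers.

A cell in the matched control goes through the same solvent exposure, transfers and waits. Even if methanol lowered focus formation by 10%, it would do so in both wells and leave the ratio unchanged. To create a twofold difference, it would have to act very differently in the presence of extract, and there is little reason to expect that at 0.2%.

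The treated cell does also meet the extract, which could make it a poorer host through toxicity. Intact monolayers argue against the substantial cell loss needed to halve the count, and a parallel viability curve would establish how wide the selectivity margin is.

Treat the result as a real, extract-dependent reduction in rotavirus foci, with a half-maximal concentration of about 50 µg/ml under this schedule. Your dose-matched wells already answer the methanol objection, so no correction or redesign is needed. Report the 0.2% solvent concentration and move on to selectivity and time-of-addition work, since continuous exposure does not identify which step is inhibited.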